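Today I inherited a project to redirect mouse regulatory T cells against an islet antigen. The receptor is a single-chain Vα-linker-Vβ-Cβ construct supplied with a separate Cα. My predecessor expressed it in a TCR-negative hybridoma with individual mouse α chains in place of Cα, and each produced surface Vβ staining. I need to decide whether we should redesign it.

I cannot reject it yet, because almost any α lacking another partner rescues such constructs. I will repeat with a nonparental full-length β from another Vβ family, reading the construct's Vβ, then add Cα and read multimer binding. I also need a CDR3α point mutant that expresses with Cα but cannot bind multimer. If intact parental α restores binding, it has replaced Vα. Only mispairing that survives both competitors argues for redesign. Evidence for this approach is thin, so I will confirm in primary cells, using mutant plus Cα as background.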